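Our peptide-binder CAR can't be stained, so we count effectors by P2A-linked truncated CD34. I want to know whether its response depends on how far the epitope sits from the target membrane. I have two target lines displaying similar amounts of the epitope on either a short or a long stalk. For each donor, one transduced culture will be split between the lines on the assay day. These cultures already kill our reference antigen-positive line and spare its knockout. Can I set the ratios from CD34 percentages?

Both arms receive cells from the same transduced culture, and that makes CD34 counting appropriate. The marker becomes a risky guide when you compare different CAR constructs, since one may yield abundant CD34 with hardly any receptor. In that setting, with an unstainable binder, you would blot for CD3ζ before normalizing. Your effectors start with identical receptor expression whichever target they meet, and their antigen-specific killing shows that functional CAR is present. You can proceed without the blot.

Measure CD34 on the day of plating and divide the number of effectors you want by the positive fraction. For example, 50,000 effectors from a culture that is half positive require 100,000 total T cells. Dispense one well-mixed suspension onto both target lines across several ratios.

Give each line its own target-only wells and wells with the same total number of donor-matched untransduced cells, because growth and background killing may differ. Then compare the stalks within each donor. A reproducible gap will reflect the targets, as unequal starting CAR expression cannot account for it.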